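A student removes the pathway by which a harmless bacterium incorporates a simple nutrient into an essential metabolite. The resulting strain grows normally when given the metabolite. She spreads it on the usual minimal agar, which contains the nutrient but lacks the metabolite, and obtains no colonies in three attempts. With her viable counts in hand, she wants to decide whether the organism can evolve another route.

**Question 1. Do her results show that the necessary mutations are too rare?**

No. The usual agar supplies enough nutrient for an efficient, specialised pathway. An enzyme pressed into a new job may need several times more before it supports a colony, so she could already have plated the right mutants. Multiplying the frequencies of supposedly required mutations is also unsafe. With abundant substrate, fewer changes may be enough, and slight growth of the parent might supply further mutants. That last effect is inferred and has not been isolated from the others.

**Question 2. How should she run the next selection?**

She should increase the nutrient before trying larger populations or prolonged passaging. Her plates should range from the usual concentration to the most the wild type can tolerate, including about five times the usual level if possible. As a guide to scale, selection for a glutamate synthase bypass in *Bacillus subtilis* calls for 134 mM ammonium sulphate in place of 25 mM, preferably with 74 mM urea. Other systems need their own series.

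She should spread around 10⁷ washed cells per plate, incubate for at least eight days at the growth temperature (37°C for *B. subtilis*), and collect colonies throughout. A control of equal osmolarity will test for osmotic effects. Rich storage medium should contain glucose if fumarase mutants are possible.

**Question 3. What must she do before drawing a conclusion?**

If colonies appear, she should sequence them, using read depth to detect amplifications, and recreate each mutation alone and with the others. She then measures growth rate against nutrient concentration alongside the wild type. A rebuilt strain that grows on the original agar does not vindicate that agar, because its intermediates may not grow there. Lastly, she repeats the selection with the proposed bypass deleted, expecting suppressors to disappear if they rely on it.

If none appear, her conclusion covers only the levels tested. Toxicity, a different bottleneck or the lack of any capable enzyme could each defeat the selection.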